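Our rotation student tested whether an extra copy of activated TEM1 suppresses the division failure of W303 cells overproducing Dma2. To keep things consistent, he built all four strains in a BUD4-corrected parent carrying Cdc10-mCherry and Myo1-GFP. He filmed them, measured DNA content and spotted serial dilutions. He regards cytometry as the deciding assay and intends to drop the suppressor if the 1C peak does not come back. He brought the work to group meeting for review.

His rule could discard a real suppressor, because the parent he held constant helps determine the answer. When Dma2 is overproduced, activated Tem1 clears septins and supports growth with either BUD4 allele. Cytometry, however, shows restored division only with W303's original truncated allele.

Before deciding, he should rebuild the four strains with that truncation and identical tags. A knockout would mislead him, since it lets septins clear without any suppressor.

All eight need spot tests, uninduced controls and cytometry, with galactose added 30 minutes before G1 release and sampling continued into the second cycle. He should also film at least the truncated defect and suppressed strains at roughly two-minute intervals. Collars that disappear without splitting count as cleared, and rebudding rules out mitotic arrest.

After verifying the defect in both parents, he should tabulate clearance, constriction, division and growth for each allele. Rings that constrict without a returning 1C peak suggest partial rescue with a later block in septation or separation. The cause of this dependence is unknown, so any further suppressor needs its own comparison.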